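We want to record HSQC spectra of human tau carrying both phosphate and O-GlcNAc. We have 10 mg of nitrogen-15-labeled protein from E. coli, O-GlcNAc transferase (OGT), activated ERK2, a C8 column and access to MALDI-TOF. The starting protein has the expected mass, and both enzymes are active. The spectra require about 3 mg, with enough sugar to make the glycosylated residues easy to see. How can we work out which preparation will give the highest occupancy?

A quick calculation would wrongly favor running ERK2 first, because it counts the roughly 1.4-fold boost in glycosylation and overlooks purification.

OGT leaves molecules with differing numbers of sugars. If column fraction i contains an amount of protein wᵢ, its mean sugar count and that of a pool are:

gᵢ = (fraction mass − unmodified labeled tau mass)/203 Da

G = Σwᵢgᵢ/Σwᵢ

Selecting fractions raises G only if gᵢ varies. It does across unphosphorylated tau's C8 peak. After phosphorylation, expect no detectable variation, probably because mixed phosphoforms obscure the sugar's small retention shift. Every pool then has the crude average.

Therefore, glycosylate for three days, fractionate on C8 and pool the fractions with the highest gᵢ. Desalt the remainder, glycosylate it again and refractionate. Expect to keep about a third of the protein, with G near two. Apply ERK2 last, since sugar barely changes its total phosphate addition, and keep all the product.

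The net advantage over the reverse order is poorly quantified, so measure G on small portions if you need that margin.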